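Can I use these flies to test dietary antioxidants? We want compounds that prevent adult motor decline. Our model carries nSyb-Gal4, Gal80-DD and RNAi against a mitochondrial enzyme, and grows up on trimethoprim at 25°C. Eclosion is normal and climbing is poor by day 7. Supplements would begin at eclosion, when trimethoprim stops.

The usual approach trusts trimethoprim to keep RNAi off until withdrawal, but repression at 25°C is only partial. You could discard useful compounds because the damage preceded treatment. Grow the flies at 18°C on 1 mM trimethoprim, switching at eclosion to 25°C and food without it. Before screening, confirm in your own line that untreated one-day-old adults climb like RNAi controls, and inspect neuronal mitochondria in larvae and new adults. Those checks can expose early injury that eclosion counts and fluorescent reporters overlook.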